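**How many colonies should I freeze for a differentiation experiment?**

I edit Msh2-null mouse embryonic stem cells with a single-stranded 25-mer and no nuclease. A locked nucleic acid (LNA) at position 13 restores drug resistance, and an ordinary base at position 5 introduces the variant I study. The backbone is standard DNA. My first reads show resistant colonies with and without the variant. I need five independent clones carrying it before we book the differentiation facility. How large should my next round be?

**Best answer**

Reorder the oligo first, with linkages 5–6, 6–7 and 7–8 as phosphorothioates. Keep the LNA and leave the other linkages as phosphodiesters.

After annealing, an endonuclease apparently removes the first six to eight nucleotides. Your variant leaves with them, while the resistance edit survives. Protecting the three bonds immediately 3′ of the variant can lift retention from about one colony in ten to about nine in ten. The usual trick of protecting the 5′ terminus fails because the cut is internal. Shifting the block inward leaves cleavable bonds beside the variant, so expect to lose about half.

Then choose the smallest n for which Binomial(n, p) gives at least five clones with 95% probability, where p is retention. Your current design could need 80 to 90 colonies. With protection, sequence ten, which suffices down to p = 0.7, and freeze spares.

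These expectations rest on one locus and one mutation position. Before booking, pilot both oligos and compare resistant colonies per cell multiplied by p.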